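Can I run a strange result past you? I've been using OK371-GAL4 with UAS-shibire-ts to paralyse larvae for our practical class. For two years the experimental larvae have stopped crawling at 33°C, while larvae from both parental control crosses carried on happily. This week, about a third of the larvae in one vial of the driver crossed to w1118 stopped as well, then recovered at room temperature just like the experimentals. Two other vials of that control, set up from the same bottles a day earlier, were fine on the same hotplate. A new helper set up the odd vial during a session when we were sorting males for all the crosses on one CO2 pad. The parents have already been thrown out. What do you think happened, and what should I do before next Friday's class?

I suspect a stray UAS-shibire-ts male got into that cross on the shared pad. If he mated with some of the OK371 virgins, their offspring would be true experimentals, explaining reversible paralysis in only part of one vial. The two good vials argue against the stock bottles or hotplate.

If your control uses w1118 females and driver males instead, a stray shibire female would do the same. A female already mated in the experimental cross is the other possibility. With the parents gone, you may never know which, but the fix is the same.

Keep that vial out of the class and reset the control today in two or three vials, since third instars take about five days at 25°C. Use fresh virgins, have one genotype on the pad at a time, and clear the pad and brush between them. Go through this with your helper, as it's an easy slip. If time is short, use the good control vials, provided they will still have larvae, or any flips of them.

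For confirmation, you could raise the paralysed larvae and compare their adult eye colour with their unaffected siblings', since an extra mini-white insertion may darken it. More usefully, test ten to twenty larvae from every vial at 33°C the day before class. If fresh controls also stop, rebuild the parental stocks from clean copies.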